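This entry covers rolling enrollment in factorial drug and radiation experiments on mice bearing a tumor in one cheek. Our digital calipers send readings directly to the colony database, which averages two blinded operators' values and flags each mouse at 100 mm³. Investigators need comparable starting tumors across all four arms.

Enrolling each flagged mouse is customary, but even digital calipers grip normal muscle and can flag an almost tumor-free cheek.

1. Obtain CT volumes by automated subtraction of the mirrored healthy side, because this removes tissue that both operators count.
2. Admit mice well above the imaging floor and rescan error, randomizing within volume blocks to balance actual tumor.
3. Compute fold-change from scans alone, since inflated baselines hide growth.
4. Without a scanner, allocate everyone on one preset day and compare later absolute sizes, so that nothing depends on small readings.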